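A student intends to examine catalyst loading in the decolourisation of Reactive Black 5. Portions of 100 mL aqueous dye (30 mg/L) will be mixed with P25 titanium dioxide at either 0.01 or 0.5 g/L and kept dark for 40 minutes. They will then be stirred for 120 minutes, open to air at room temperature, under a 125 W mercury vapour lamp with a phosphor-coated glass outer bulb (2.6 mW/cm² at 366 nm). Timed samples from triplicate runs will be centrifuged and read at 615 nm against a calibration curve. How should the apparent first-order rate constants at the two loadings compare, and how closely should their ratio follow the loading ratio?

If this gave tidy triplicates but a misleading ratio, I'd first suspect bleaching by the lamp alone, which would inflate the low-loading rate most. However, the glass envelope blocks short-wave UV, and Reactive Black 5 is fairly stable under near-UV and visible light. Photolysis would have to rival the dilute catalyst's rate, and I expect it to be smaller. Adsorption is largely settled by the dark period, provided I use the concentration at its end as the starting value.

Next I'd suspect fine titania surviving centrifugation. Its scattering would flatten the high-loading curve near complete decolourisation, but fitting the earlier points keeps that error small.

What about the light supply? As a rough estimate, 0.01 g/L lets much of the UV travel centimetres, whereas 0.5 g/L attenuates it within millimetres. Photon capture therefore grows much less than catalyst mass, and aggregation further reduces the benefit.

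I expect a clearly larger apparent rate constant at 0.5 g/L, but a ratio well below the fiftyfold loading ratio, very roughly five to twenty depending on liquid depth and pH. That shortfall is normal light limitation, and the plan should show it as it stands.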